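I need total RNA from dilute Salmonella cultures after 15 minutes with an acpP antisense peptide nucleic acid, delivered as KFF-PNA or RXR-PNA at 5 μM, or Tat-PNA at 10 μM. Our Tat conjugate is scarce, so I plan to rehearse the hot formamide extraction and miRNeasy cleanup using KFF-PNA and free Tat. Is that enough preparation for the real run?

No, spend some Tat-PNA on the rehearsal. Both substitutes can look normal, while Tat-PNA cells extracted in hot formamide give strongly displaced 23S and 16S bands, even after the column.

Treat a culture with each complete conjugate and halve it. Extract one half your way. Give the other 0.5 mg/mL lysozyme in TE for 5 minutes at room temperature, then 3.5 volumes of RLT and ethanol to 60%. Use identical columns, and compare both with untreated RNA on a denaturing gel. Expect lysozyme to preserve band positions, and adopt it throughout once confirmed.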